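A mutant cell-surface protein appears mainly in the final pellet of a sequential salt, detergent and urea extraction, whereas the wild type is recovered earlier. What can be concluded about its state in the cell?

You can conclude that the mutant is less extractable than the wild type under these conditions. Misfolding and aggregation are the likeliest explanation, but the pellet alone doesn't establish that it was aggregated in the living cell, or where it was.

It could also have aggregated after lysis, particularly through disulfide formation, or be tightly bound to cytoskeleton or extracellular matrix. A non-ionic detergent such as Triton may also enlarge existing membrane-anchored aggregates, so their urea resistance could have arisen during extraction. Lipid raft association alone is less convincing after urea. Higher expression or incomplete lysis can also mislead, so compare matched expression levels and check the pellet for a soluble marker.

I'd repeat the extraction with 20 mM N-ethylmaleimide to block free thiols and a nuclease to reduce trapping, then run equal proportions of each fraction with and without reducing agent. Restored solubility suggests an extraction artefact, while persistent large species that disappear on reduction suggest disulfide-linked complexes formed in the cell. Blot the stacking gel too, since aggregates can lodge there. To test the detergent step, extract untreated and detergent-washed membranes in 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT. More mutant left undissolved after washing implicates the detergent.

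For location, stain intact and permeabilised cells using an extracellular epitope, and test Endo H sensitivity if the protein is N-glycosylated. Intracellular puncta, little surface staining and immature glycans would support aggregation with ER retention. Normal surface staining and mature glycans would favour anchoring or clustering after delivery.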